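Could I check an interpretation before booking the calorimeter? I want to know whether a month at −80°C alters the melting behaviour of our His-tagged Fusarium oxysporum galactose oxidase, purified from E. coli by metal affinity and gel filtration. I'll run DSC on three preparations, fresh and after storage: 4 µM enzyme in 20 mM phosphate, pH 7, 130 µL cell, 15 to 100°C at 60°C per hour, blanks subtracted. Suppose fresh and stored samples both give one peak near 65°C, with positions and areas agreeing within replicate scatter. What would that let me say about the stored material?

Let's start with what we put in the cell. At roughly 70 kDa, 4 µM is about 0.28 mg/mL, or 36 µg in 130 µL. That is modest, but workable for a large protein unfolding cooperatively in a capillary calorimeter. The peak position tells us when it unfolds, and the area reflects how much folded material unfolds and how much heat that takes.

We might wonder whether phosphate itself sets the melting temperature. It could shift the peak by several degrees relative to Tris or citrate, but we have the same buffer on both sides of the comparison, so that shift cancels. To mislead us, phosphate would have to make damaged and intact protein melt with the same position and area, which is unlikely. Sodium phosphate can also acidify on freezing, but any lasting effect on melting is part of what we are testing.

Next, could we lose damaged protein before measuring it? If we spun out a precipitate and readjusted to 4 µM, the survivors could look perfectly fresh. We have no particular reason to expect much loss from this robust enzyme after one thaw, and the concentration reading we need anyway would reveal a loss of more than a few percent.

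So, with matching peaks across three preparations, we can say that a month at −80°C, including the freeze and thaw, caused no detectable change in melting behaviour in this buffer at 60°C per hour. Matching areas also support a similar folded fraction, with our replicate scatter setting how small a change we could have seen. We should call 65°C an apparent melting temperature, since unfolding may be irreversible, and leave claims about retained activity to an enzyme assay. The design answers your question, so go ahead and book the calorimeter.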